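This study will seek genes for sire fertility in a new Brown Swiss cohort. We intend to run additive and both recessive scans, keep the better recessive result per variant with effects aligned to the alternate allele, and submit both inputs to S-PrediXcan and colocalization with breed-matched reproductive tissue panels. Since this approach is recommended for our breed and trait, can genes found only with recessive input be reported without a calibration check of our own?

Fertility loci that act mainly in homozygotes show up more strongly under recessive coding, and those statistics yield genes even through dosage models. The gene P values may nevertheless be miscalibrated, so we will check them. If any gene passes only with recessive input, we will simulate null traits that preserve relatedness and repeat the scans, the choice of coding and S-PrediXcan. Inflation will trigger empirical thresholds. A clean null will support the P values without establishing causation. We will report extra genes that colocalize and survive this check as candidates for follow-up.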